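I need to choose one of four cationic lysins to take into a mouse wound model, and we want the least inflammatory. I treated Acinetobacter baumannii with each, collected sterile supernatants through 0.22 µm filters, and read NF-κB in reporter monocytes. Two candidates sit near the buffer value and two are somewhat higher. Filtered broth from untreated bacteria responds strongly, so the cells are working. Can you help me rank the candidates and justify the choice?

A ranking from these readings could reward the lysin whose debris is most easily caught by a membrane. Filtration can erase a severalfold response, possibly because cationic lysins bind bacterial material into aggregates. Your broth control contains no lysin, so its activity cannot exclude this. The evidence is limited to a single enzyme and strain, so check all four candidates before choosing.

Make fresh lysates under conditions that leave no colonies. From each, keep whole lysate, briefly spun supernatant, and a filtered share of that supernatant. Verify every fraction by neutralizing the lysin and plating 100 µL for at least one night at 37°C. Where colonies appear, repeat with more enzyme or fewer bacteria, keeping the inoculum equal across candidates.

Assay triplicate dilutions and divide each signal by vehicle. For linear-range responses clearly above background, the filter's toll is (unfiltered fold − filtered fold)/(unfiltered fold − 1).

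Rank on the unfiltered values, using whole lysate if spinning also costs activity. Finally, check lysin-only wells and monocyte viability, so that a toxic candidate does not win by silencing the cells.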